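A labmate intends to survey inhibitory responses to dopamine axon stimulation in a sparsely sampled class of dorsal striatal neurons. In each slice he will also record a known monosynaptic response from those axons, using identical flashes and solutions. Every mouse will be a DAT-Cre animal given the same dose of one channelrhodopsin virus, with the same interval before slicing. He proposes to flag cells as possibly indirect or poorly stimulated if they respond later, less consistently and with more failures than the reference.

His rule is sound. The timing of these currents can mislead when Ai32 recordings are judged against viral ones, because the reporter route gives a later onset even for a direct connection. Here the test cells and the reference share one virus and one set of conditions, so that offset cannot separate them. Moreover, a constant delay would produce neither extra variability nor missed responses. The pattern he proposes to flag deserves suspicion.

He can carry out the survey in the ordinary way.

1. Hold flash duration, power, repetition interval, temperature and blockers steady between the reference and the test cell. Monitor series resistance so that a deteriorating recording is not mistaken for an unusual input.

2. Collect the same number of sweeps from each. Define a detectable response in advance, and apply that threshold to all recordings.

3. In every successful sweep, measure how long after the start of the flash the current begins. Count failures separately, without assigning them a latency.

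4. For each neuron, calculate mean latency, its standard deviation and the fraction of sweeps that fail. Compare each with the reference, and look through the sweeps in order for drift.

5. Where a response is later, more variable and less reliable, first try a range of light powers. If stronger flashes make it prompt and dependable, marginal stimulation becomes a plausible explanation. If it stays erratic, a polysynaptic pathway remains a candidate, although this test does not establish one.

6. Where latency agrees with the reference and jitter is low, describe the result as supporting a direct connection. Timing by itself cannot prove the wiring.

There is no reason to add a reporter cohort or to adjust his latencies. I would approve the plan and have him flag cells exactly as proposed.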